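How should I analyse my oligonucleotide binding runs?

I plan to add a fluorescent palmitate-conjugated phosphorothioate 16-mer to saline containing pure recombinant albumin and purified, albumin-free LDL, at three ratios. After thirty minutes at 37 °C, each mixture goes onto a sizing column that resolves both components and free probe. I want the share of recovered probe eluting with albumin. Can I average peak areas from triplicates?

Best answer. Yes. You are naming a carrier from its position, which fails when something else shares that position. On blots, for instance, two nearly equal fragments of the cell-death protein gasdermin D can be counted together, exaggerating the active one.

That error needs a second occupant. Plasma offers candidates: a conjugate like yours can remain at 60–80 kDa without albumin, plausibly on histidine-rich glycoprotein. There you would rank every binder by concentration divided by Kd before assigning the peak.

Your tubes contain only albumin and the far larger LDL, so the albumin-sized complex has one possible owner. Prepare three independent mixtures per ratio, divide each albumin peak's fluorescence by the total recovered, and report the mean and standard deviation.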